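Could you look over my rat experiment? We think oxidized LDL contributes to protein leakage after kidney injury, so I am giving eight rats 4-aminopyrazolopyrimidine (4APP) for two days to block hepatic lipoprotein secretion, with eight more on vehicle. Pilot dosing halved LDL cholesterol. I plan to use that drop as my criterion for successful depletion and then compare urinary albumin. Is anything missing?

Change your criterion to oxidized LDL per mL of plasma. Exposure is roughly LDL concentration times oxidation per particle, and oxidation continues during treatment. In wild-type mice, 4APP can halve the first while nearly doubling the second, leaving exposure unchanged. Evidence is thin, so check your rats directly.

Collect plasma with EDTA and antioxidants, then assay equal volumes with E06, an antibody against oxidized phospholipids. Require a drop exceeding assay error and variation among controls. Without one, reduce oxidation too and remeasure before interpreting urinary albumin.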